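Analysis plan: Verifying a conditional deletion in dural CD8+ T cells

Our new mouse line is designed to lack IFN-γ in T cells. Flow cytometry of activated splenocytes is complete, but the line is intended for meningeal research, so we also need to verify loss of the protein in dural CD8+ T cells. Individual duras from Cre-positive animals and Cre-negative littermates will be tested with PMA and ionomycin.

A negative result is convincing only if enough live cells are examined. Each dura will therefore remain whole during its 4-hour stimulation with PMA, ionomycin and brefeldin A, with collagenase D and DNase I digestion and staining to follow. Dissociating first, as for spleen, is reported to leave substantially fewer dural cells viable, which could hide residual producers. Evidence for this is thin, so we will first compare live CD8+ recovery under both sequences in matched control duras. We will report IFN-γ-positive and total live CD8+ counts for every animal.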